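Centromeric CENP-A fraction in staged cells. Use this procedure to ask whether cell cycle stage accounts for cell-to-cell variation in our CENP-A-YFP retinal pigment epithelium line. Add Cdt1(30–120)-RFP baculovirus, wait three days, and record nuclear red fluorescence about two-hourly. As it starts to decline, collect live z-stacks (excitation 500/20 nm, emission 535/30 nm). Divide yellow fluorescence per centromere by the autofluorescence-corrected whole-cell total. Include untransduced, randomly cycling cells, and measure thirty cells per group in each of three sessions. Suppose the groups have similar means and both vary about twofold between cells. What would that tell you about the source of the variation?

I start with what the reporter selects. Cdt1(30–120) accumulates in G1 and is degraded as S phase begins, so the first decline identifies cells near G1/S, to within a few hours. By then, early G1 loading of CENP-A should be essentially complete and the main G2 synthesis has not begun. If stage drove the variation, this group should be much tighter than the cycling population.

Could the virus or reporter add variation that replaces what staging removed? Baculovirus does not replicate in mammalian cells, and this Cdt1 fragment provides a degradation signal without licensing replication. Transduction can cause some stress, but cells entering S phase three days later are evidently still cycling. A perturbation would have to recreate almost exactly the missing spread while leaving the mean similar to that of untransduced cells. I think that coincidence is unlikely.

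The red protein could also leak into the yellow channel, inflating the whole-cell total by an amount that varies with viral dose. However, a typical RFP is weakly excited at 490–510 nm and emits very little at 520–550 nm. Some have a green-emitting immature form, and CENP-A-YFP is dim, so I would not assume zero leakage. Still, enough to generate a twofold spread should also noticeably lower the mean fraction, which has not happened. Plotting the fraction against red intensity in the existing images would expose any remainder.

The repeated illumination could bleach YFP, but two-hourly red images use light that YFP barely absorbs, and uniform bleaching would cancel in the fraction anyway.

I would conclude that cell cycle stage is not the main source of the twofold variation, because it persists among cells at the same stage. A smaller stage contribution remains possible. The experiment does not identify what causes the rest, which could include differences in expression, loading or inherited centromeric CENP-A, along with measurement error.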